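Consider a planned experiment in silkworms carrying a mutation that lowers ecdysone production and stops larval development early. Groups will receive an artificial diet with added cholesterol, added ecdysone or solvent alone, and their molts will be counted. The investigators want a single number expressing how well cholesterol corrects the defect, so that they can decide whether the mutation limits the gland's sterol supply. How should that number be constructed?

Counting every animal that molts once could make a weak pathway look like a starved one. In Drosophila with broadly weakening RNAi, cholesterol gets most larvae to a small second instar, while ecdysone efficiently gets them to the third. For silkworm mutants, that is a reason to check.

Assume, as is likely but unproven in flies, that residual activity converts extra substrate into enough hormone for one molt. Both a weak pathway and a starved one would then pass the first molt on cholesterol, but only the starved one should recover fully. The informative endpoint must therefore lie later, at a stage that ecdysone is confirmed to deliver in these animals.

Let V, C and E be the fractions reaching that stage on solvent, cholesterol and ecdysone. Cholesterol adds C − V, and hormone adds E − V, giving the ratio (C − V)/(E − V). A value near one means hormone-like rescue. There is no validated cutoff, so weigh it against replicate variation.

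Report this later-stage ratio, and pursue supply if cholesterol-fed silkworms go on to develop normally.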